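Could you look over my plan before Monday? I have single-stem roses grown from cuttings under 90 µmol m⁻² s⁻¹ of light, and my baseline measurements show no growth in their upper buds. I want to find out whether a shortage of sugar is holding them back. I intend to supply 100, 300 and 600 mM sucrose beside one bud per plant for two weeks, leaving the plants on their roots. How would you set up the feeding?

Most people would start by running a cotton wick through every stem. That suits 100 mM, but your two stronger solutions can crystallize along a wick even when it is shielded from drying, reducing the dose by an unknown amount. Those doses matter to your question, so deliver them through a leaf.

1. Prepare 300 and 600 mM sucrose at 103 and 205 g/L, and secure a filled 1.5 mL tube beside each target node.
2. Strip that node's leaf to its two lowest leaflets, and submerge the freshly cut central stalk immediately.
3. Keep the tip covered with liquid. A week later, shorten it by 0.5 cm and resubmerge it promptly.
4. Track tube weights against an evaporation blank, recutting early if uptake stalls. Evidence for second-week delivery is thin.
5. Use wicks for 100 mM sucrose and for a positive control of 50–500 µM benzylaminopurine.
6. Give each route its own osmotically matched mannitol controls. The wounds differ, so analyze the routes separately.

In light this dim, even well-delivered sugar may leave buds dormant.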